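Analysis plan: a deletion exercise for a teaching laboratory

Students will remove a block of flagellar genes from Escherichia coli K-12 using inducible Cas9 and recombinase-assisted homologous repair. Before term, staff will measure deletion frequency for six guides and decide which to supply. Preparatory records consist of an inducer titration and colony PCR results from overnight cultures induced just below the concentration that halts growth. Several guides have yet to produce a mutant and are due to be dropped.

No guide will be dropped on the overnight results alone. Those cultures had to keep dividing while making Cas9, which may have held its level too low for less efficient guides. Bacteria can withstand far stronger induction for a single generation and still form colonies afterward.

Staff will first establish the inducer tolerance of the strain lacking Cas9. Within that range, they will test a few concentrations centered on five times the one that halts the editing strain. Cells will be grown under selection with Cas9 uninduced, washed, induced for one measured doubling time, and plated without inducer. Recombinase expression will be held constant, and selection will be omitted for any marker the edit removes.

Since the benefit is uncertain in this system, uninduced and overnight cultures will serve as comparisons. Viable counts will measure survival, and PCR from beyond the homology arms, followed by sequencing, will establish the deletion frequency p. The class will use the best-performing condition that leaves ample colonies, with guides for which screening 3/p colonies is practical. If nothing improves, staff will consider promoter saturation, limited repair and poor guides.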